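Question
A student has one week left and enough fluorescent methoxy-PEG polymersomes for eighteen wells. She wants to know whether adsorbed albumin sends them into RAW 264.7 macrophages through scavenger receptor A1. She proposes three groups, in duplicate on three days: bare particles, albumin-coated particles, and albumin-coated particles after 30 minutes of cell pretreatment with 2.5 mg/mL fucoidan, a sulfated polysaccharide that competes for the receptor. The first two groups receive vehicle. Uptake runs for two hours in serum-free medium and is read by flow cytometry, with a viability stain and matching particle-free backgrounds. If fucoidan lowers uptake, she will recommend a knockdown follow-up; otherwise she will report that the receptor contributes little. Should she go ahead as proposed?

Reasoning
Her decision rests on what a change with fucoidan would mean, so consider how each outcome could mislead her.

Toxicity or altered autofluorescence could mimic a change in uptake, but the viability stain and matched backgrounds cover those. Serum albumin cannot coat the bare particles in serum-free medium. Fucoidan also blocks other receptors, but that is tolerable because a positive result leads only to a knockdown.

The harder issue is that fucoidan is tested only on coated particles. If uptake falls, it might have fallen equally for bare ones, in which case albumin directed nothing. Comparing bare with coated particles does not resolve this, since albumin could change the route of entry without raising the total.

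If uptake does not fall, she closes the question, and that is the more costly mistake. At 2.5 mg/mL, fucoidan is well above the tens to hundreds of micrograms per millilitre I know to be usual for blocking, so underdosing is unlikely. However, it can also stimulate macrophages, and that much charged polymer, with no serum present, might associate with the particles or cluster them. Either effect could increase uptake by another route and conceal a real block. This is only a risk, but neither the viability stain nor particle-free wells would reveal it. Washing the fucoidan away is no clean remedy, since competition is reversible and stimulation could persist.

Bare particles with fucoidan would help interpret both outcomes, and she can afford them. Days are her real replicates, so losing some duplicate wells costs little.

I am fairly confident she should change the layout. On each of the three days, she should run one bare well, one bare well with fucoidan, two coated wells and two coated wells with fucoidan. A consistently larger proportional drop for coated particles justifies the knockdown, while equal drops suggest a route independent of albumin. No change in either supports a small contribution under these conditions. If fucoidan raises bare uptake, she should report the blocking test as inconclusive and leave the receptor in contention.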